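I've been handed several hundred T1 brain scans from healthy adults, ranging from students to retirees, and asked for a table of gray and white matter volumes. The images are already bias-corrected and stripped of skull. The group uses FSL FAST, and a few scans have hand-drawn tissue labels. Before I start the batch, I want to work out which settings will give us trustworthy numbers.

My first instinct is to segment with MNI priors and average the outputs into cohort priors. But every output would lean the same way, so even a beautifully smooth average would be biased. Restricting MNI priors to initialization wouldn't protect me either. My first pass has to be prior-free.

I'll set the labeled scans aside, segment the rest in native space, and look for shared mistakes. Decade bands will do if numbers are tight. Each band needs a template, so I'll match gray matter intensities, align rigidly to MNI to preserve size, and average. Then I'll repeat increasingly fine nonlinear registration and averaging until successive templates settle. Warping the partial volume maps there and averaging each tissue gives my priors.

For the second pass, I need `-A` for those priors, `-a` for the transform, and `-P` to retain them after initialization. Otherwise, age matching may buy me nothing.

The supporting evidence is limited and mostly from younger adults. I'll score each tissue against the hand labels using Dice, 2|A∩B|/(|A|+|B|), for automatic mask A and manual mask B, alongside prior-free and MNI-seeded baselines.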